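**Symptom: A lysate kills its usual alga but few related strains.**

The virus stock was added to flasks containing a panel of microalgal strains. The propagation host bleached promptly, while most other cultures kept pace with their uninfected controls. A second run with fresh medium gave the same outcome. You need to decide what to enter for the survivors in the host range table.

**Possible cause:** Flask assays can miss lysis that is visible in soft agarose, especially on less susceptible strains. More flask replicates will not expose this.

**Remedy:** Split each exponentially growing culture between a liquid infection and a lawn in 0.15% agarose, keeping lysate, light and temperature identical. Spot 3 µl twice per lawn. Read lawns at seven days and monitor flasks for about fifteen. Keep both assays, because lysis occasionally appears only in liquid.

**Recording:** Give each format its own column. Mark repeatable conflicts "assay-dependent" and pairs negative in both "no detected lysis".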